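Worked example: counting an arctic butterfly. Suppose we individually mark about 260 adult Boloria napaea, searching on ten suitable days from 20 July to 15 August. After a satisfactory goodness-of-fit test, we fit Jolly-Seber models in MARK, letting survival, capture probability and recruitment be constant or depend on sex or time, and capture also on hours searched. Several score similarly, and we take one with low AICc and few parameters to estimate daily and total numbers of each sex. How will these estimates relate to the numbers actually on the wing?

An adult Boloria emerges, basks, flies when warm enough and shelters in vegetation through cold spells. Netting and marking interrupt this for a few minutes. To inflate the estimates seriously, handling would have to kill, expel or make wary a substantial share of marked animals. Careful release in suitable weather makes that unlikely, and the satisfactory fit offers some reassurance against a strong effect of first capture. A butterfly sitting out bad weather remains in the population and is available again on the next suitable day.

The sexes experience the search differently. Patrolling males repeatedly cross the observer's path, while females spend longer low in the vegetation. Allowing capture probability to depend on sex and effort addresses most of this. Persistent differences within a sex would bias abundance downward, but a large bias requires a sizeable class of almost uncatchable animals, and nothing here indicates one. The likelier cost is imprecision for females.

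Timing also matters. Visits average three days apart, so some adults will emerge and die without encountering a search, although the gross superpopulation estimate allows approximately for these. Adults that die before 20 July or emerge after 15 August are not covered. With a short arctic flight season, that omission should be modest provided catches rise and fall within the sampled dates.

The estimates should therefore be reasonable approximations of the adults using the site. Daily figures represent those alive and present, including resting individuals, and so exceed the number airborne at any instant. The total represents all adults entering the population over the study period, and will exceed both the daily peak and the 260 marked. Male estimates will probably be tighter than female ones. Because several models score similarly, intervals from the chosen one will be somewhat optimistic, and model averaging would express the uncertainty better.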